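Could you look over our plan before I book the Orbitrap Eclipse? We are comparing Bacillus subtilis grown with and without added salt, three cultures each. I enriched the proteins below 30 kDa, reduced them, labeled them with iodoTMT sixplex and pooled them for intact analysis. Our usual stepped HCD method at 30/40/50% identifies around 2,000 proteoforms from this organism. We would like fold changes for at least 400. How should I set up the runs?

What stands out is that your tags sit on intact proteins, which need far more energy to release reporters than to give good sequence fragments. Your usual method may deliver all six channels for only a quarter of cysteine-containing identifications, however accurate those few ratios look.

1. Acquire two MS2 scans for each precursor, with CID at 25% normalized energy for identification and HCD at 80% for reporters. This is the essential change. Expect about 30% fewer identifications but roughly twice as many quantified proteoforms.

2. Budget with quantified count = identifications × cysteine-containing fraction × reporter completeness. If 40% contain cysteine, your current method predicts 2,000 × 0.4 × 0.25 = 200. Paired scans still reach only about 60% completeness, giving 1,400 × 0.4 × 0.6, or about 340.

3. Add FAIMS with stepped compensation voltages if you do not already use it. It can raise the yield severalfold and lessen ratio compression. More negative voltages favor smaller proteoforms.

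4. Isolate at 2 m/z. Wider windows admit more interference, while much narrower ones mainly cost signal.

5. Use FLASHDeconv to combine reporters from all scans, identified or not, whose deconvolved precursor masses agree within 10 ppm and 30 seconds.

6. Retain only proteoforms with cysteine and all six reporters. Reporters on a cysteine-free proteoform suggest co-isolation.

7. Run a pilot, measure completeness among cysteine-containing identifications, and redo the budget. Check compression separately by mixing a proteome labeled at known ratios with another labeled equally across channels.

8. If you still fall short of 400, fractionate the pool. Doubling the yield may take seven or eight times the instrument hours.

These settings rest on limited evidence from one instrument and mostly bacterial lysate, so let the pilot decide your final energies.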